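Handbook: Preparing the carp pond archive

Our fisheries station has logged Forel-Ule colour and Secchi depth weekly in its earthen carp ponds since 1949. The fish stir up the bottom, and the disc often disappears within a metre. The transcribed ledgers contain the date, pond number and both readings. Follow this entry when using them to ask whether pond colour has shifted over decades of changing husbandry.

1. Count each year's turbid samples reaching class 12, before removing outliers. The scale joins Forel (1-11) and Ule (12-21) sets, and staff holding only the first would have logged brown ponds as valid-looking greens.
2. Mark years with almost none as probably capped if comparable samples in full-scale years have many. Equipment changes can go unrecorded, although green blooms also deserve checking.
3. Exclude capped periods whole. Keeping them creates false browning, while deleting only turbid rows favours clear water.
4. Analyse Secchi depth if too few years remain, because it needs no colour set.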